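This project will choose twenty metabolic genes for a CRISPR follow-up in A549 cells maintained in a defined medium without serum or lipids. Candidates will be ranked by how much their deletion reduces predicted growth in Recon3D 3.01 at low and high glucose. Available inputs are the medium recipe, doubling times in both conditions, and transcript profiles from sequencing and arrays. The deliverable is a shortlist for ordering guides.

**Rationale.** Every deletion score depends on a baseline that grows on the actual medium. As distributed, the model draws on a triglyceride sink, which could make fatty acid synthesis genes look dispensable. With sinks closed it cannot grow, because nothing synthesises the Rtotal, Rtotal2 and Rtotal3 groups in its phospholipids. We will repair this before deleting anything.

**Boundaries.** We will shut sinks and demands, permit uptake only of oxygen and recipe ingredients, and retain default secretion.

**Repair.** We will introduce these cytosolic reactions:

- Stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

Equal weighting is provisional. Any measured fatty acid profile will replace it, with CoA conserved.

**Acceptance checks.** Each donor must carry flux to a temporary demand, since a single failure disables the pool. The octadecadienoyl isomer needs particular attention because human cells do not synthesise linoleate. The model must produce phosphatidylcholine, phosphatidylethanolamine, phosphatidylserine and biomass, and must yield no ATP or carbon when all uptake is closed.

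**Calibration.** We lack uptake rates, and concentration divided by culture time can overstate the glucose response, so we will add expression caps. Zeros will become the RNA-seq median multiplied by the gene's array intensity relative to the array median. Unmatched genes will receive the highest observed value. Reaction scores will sum isoenzymes and take the lowest subunit. Each allowed direction will be limited to α × score, except in reactions without genes. We will reduce α from a nonlimiting value until growth follows the measured pattern, then check the fit against independent cultures.

**Ranking and limits.** Genes will be ranked by deletion growth divided by baseline growth. The repair has little experimental support and does not validate lipid fluxes, so lipid hits will be retested with other pool compositions and confirmed at the bench. Any lipid supplement will be modelled as explicit uptake, and any other release will be tested for the gap before patching.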